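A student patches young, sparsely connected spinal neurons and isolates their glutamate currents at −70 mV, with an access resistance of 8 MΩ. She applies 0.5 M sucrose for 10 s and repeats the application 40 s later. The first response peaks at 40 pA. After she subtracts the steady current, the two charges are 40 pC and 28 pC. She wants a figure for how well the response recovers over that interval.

**1. When can the recording itself make recovery look too low?**

This happens when sucrose raises access resistance and the currents are large, typically in the nanoampere range. The voltage error, equal to current times uncompensated resistance, then removes an appreciable part of the driving force during the second response. Such recordings need a resistance reading just before each application and an estimate of the resulting bias.

**2. Is there an appreciable voltage error here?

There is not, because the peak is only 40 pA. Across 8 MΩ, that produces about 0.3 mV of error against a driving force near 70 mV. Even if the resistance doubled, the second peak would shrink by less than 1%. Correcting the traces would change nothing of interest.

**3. What should she calculate and report?**

She should take the ordinary ratio, 28/40 = 0.70, and report 70% recovery of sucrose-evoked charge at 40 s. As always, equating this with pool refilling assumes that the pulses emptied the pool and that the receptors recovered from desensitization.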